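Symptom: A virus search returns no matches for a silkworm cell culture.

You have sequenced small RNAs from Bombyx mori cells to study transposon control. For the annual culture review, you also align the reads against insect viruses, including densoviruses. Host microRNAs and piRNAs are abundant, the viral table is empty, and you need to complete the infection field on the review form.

Viruses appear in these data only if their RNA is processed into small fragments. Persistently infected mosquito cells can yield essentially no densoviral reads. That evidence is narrow, but you should not assume silkworm cells always reveal their viruses, whatever the library quality.

Mark the field "undetermined" and assay this culture directly. Use PCR for DNA viruses and random-primed RT-PCR for RNA viruses, with two amplicons per virus, a host gene, and positive and negative controls. Believe a confirmed positive over the empty table. Enter "virus not detected" only following a valid negative assay.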